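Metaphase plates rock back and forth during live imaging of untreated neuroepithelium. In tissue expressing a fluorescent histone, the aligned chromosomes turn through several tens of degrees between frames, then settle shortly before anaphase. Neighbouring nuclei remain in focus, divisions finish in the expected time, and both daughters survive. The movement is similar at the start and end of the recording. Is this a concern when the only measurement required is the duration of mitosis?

No, this isn't a concern. Metaphase plates normally rock in neuroepithelium as the spindle is pulled into its final orientation. Stable neighbours argue against tissue drift, while normal timing, surviving daughters and unchanged behaviour through the recording give no reason to suspect light damage.

Carry on, keeping the scoring consistent:

- Time each division between fixed landmarks, such as first visible chromosome condensation and first chromatid separation. Don't use the settling of the plate, which varies between cells.
- A plate turned face-on can resemble a prometaphase rosette, so check adjacent frames and z-planes if anaphase onset is unclear.
- Use the same frame interval throughout, since it limits your precision. One to three minutes usually works well.

There is no need to correct for the rotation or exclude these cells.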